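When is an empty-looking cell really empty? In some Pacific blooms, diatoms appear to lack their bacterial partner Richelia, which is normally spotted on filters by its orange fluorescence. There it shines red, blending with the host, and gentle crushing on glass reveals it. Orange partners in neighbouring species offer false reassurance, since seeing one variety doesn't validate a zero for another.

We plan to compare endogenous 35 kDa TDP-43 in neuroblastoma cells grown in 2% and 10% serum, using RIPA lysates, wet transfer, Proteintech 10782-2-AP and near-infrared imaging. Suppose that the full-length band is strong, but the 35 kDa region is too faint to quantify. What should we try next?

One visible form would again be vouching for an invisible one, which may simply escape the detector. Our strong band is the orange neighbour, and trusting it could bury a serum effect.

This polyclonal can miss the basal fragment despite an overlapping immunogen. The cause is unknown, and here the thing to change is the probe. Longer exposure also raises background. Other groups report mixed results, so test the switch:

1. Run duplicate lanes, probing one set with Abcam ab57105 at 1:1,000 overnight at 4°C and an anti-mouse secondary.
2. Compare the fragment with local background for each antibody, excluding spill from 43 kDa.
3. Confirm that the band weakens after TDP-43 knockdown before comparing sera.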